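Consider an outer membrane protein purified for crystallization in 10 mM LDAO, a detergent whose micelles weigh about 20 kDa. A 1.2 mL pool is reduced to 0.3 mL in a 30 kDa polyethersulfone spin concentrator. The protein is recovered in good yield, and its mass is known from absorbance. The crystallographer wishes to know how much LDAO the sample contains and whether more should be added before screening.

A hasty answer of 10 mM, on the grounds that small micelles pass the membrane, would be about threefold too low. Micelle mass and cutoff do not predict retention, which depends on the device and the starting concentration. This unit passes very dilute LDAO but holds back much of it at 10 mM. Conversely, dilute DDM crosses 50 kDa polyethersulfone despite its heavier micelles.

Choose a matching concentration factor, cf, on a scale from zero for free passage to one for complete retention. Here, start with 0.75. For a fold concentration n,

free detergent = initial × [1 + cf × (n − 1)].

The estimate is about 33 mM, or 10 µmol in 0.3 mL. Add protein-bound detergent, usually under two grams per gram of protein. Any top-up volume is (target × sample volume − amount present) / (stock concentration − target), and a negative answer means the target is already exceeded.

Such factors are only lightly replicated. Verify yours with an identical buffer-only spin, balancing the feed against retentate plus filtrate, and assay the sample itself if it is rich in protein or lipid.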